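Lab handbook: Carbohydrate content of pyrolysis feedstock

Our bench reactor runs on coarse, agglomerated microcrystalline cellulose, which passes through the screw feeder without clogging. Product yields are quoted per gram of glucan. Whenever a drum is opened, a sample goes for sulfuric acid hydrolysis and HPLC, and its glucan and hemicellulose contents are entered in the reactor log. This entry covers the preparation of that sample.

1. Ball-mill and dry the feedstock, because agglomerates can resist acid despite ordinary crystallinity.
2. Swell 5 mg in 50 µL of 72% sulfuric acid for **four hours at room temperature**. One hour can leave glucan undissolved.
3. Add 1.45 mL of water and autoclave for an hour at 121 °C to finish hydrolysis.
4. Compare with a one-hour swell, since this timing is provisional. Resistant material should gain glucose without losing xylose or mannose.
5. Report polymer recovery against dry weight, because normalising hides shortfalls. Several percent may remain missing.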